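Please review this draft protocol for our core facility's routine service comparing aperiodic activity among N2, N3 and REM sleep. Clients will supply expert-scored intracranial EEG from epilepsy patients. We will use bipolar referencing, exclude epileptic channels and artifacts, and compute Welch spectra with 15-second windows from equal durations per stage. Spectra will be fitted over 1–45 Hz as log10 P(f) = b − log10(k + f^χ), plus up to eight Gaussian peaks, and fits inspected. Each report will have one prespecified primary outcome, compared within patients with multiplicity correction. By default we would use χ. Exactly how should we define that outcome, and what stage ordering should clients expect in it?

The familiar expectation is that intracranial spectra are steepest overall in N3 and flatter in REM, so the issue is whether this pipeline makes χ measure that steepness. Bipolar referencing removes shared slow activity and may shrink stage differences, but the montage is constant within patients. Fifteen-second windows give ample resolution at 1 Hz, and equal durations give comparable precision. Gaussian peaks can absorb background curvature, although inspection should catch gross cases.

The knee term has a larger consequence. With k free, χ describes the limiting slope above the knee frequency, k^(1/χ), and the spectrum flattens below it. The knee tends to be low in N3 and higher in REM, where a long plateau can end in a sharp fall. For illustration, χ = 3 with a 1 Hz knee gives an average log-log decline of about 2.8 over 1–45 Hz, whereas χ = 4 with a 10 Hz knee gives only 1.6. The flatter spectrum overall thus has the larger χ, and both fits could look perfect.

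Fixing k at zero would misfit curved spectra. Knee frequency is interpretable, but becomes poorly constrained near or below 1 Hz, as may happen in N3. The decline of the fitted curve across the measured band avoids both problems and is fairly insensitive to trade-offs between k and χ.

Using χ by default therefore carries a real risk of an apparently reversed stage ordering. The primary outcome should be the average aperiodic steepness, S = log10[(k + 45^χ)/(k + 1)]/log10(45), calculated per channel and summarized as each patient's median over the same channels in every stage. Clients should expect N3 > N2 > REM in S at group level. That expectation rests on typical sleep spectra, may vary with electrode coverage, and should not be extended to χ.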